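A dense, cool flask of engineered bacteria can yield plenty of protein with little of the phosphate it was meant to carry. The cells should insert phosphoserine at a genetic stop signal. In strains lacking the factor that normally stops there, ordinary amino acids fill the gap instead. One mechanism falters, another finishes the job, and the harvest looks the same.

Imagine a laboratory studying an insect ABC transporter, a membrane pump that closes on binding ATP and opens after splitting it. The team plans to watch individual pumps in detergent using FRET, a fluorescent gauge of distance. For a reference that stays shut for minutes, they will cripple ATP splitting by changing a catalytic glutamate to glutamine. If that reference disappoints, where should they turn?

Their plan also treats a visible event as the work of a single mechanism, when an understudy could keep it happening. Opening is the finished protein, ATP splitting is the intended insertion, and the understudy is the pump simply coming apart again with its fuel unspent. Seeing it open, the team might wrongly decide that the mutation had failed to stop the chemistry.

For the insect pump this is only a suspicion. The mutation gives a bacterial relative, TmrAB, a closed half-life of 24 minutes, while cattle MRP1 stays shut for about 30 seconds regardless. A closed structure cannot decide the matter, because a common posture may still be a brief one.

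The next candidate is normal protein with 1 mM vanadate, which can lodge beside spent fuel and jam the pump, although some pumps stay mostly open in it. The team should run it alongside the mutant and untreated protein, all with ample ATP and cargo. They should measure how many pumps are shut and how long each closure lasts, allowing for dye fading, and keep a trap only if it clearly outlasts the untreated pump.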